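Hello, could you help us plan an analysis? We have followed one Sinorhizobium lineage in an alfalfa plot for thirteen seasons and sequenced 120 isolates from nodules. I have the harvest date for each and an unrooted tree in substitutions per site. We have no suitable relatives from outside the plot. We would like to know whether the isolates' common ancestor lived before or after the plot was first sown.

Your data arose as lineages divided and collected substitutions at random. Under a steady clock, each branch's count is Poisson with mean rate × duration, and every descendant inherits that branch's chance surplus or shortfall.

Root-to-tip regression treats those descendants as separate evidence, so TreeTime, or rtt before node.dating, can settle on the wrong root. Expect around a fifth to two fifths of such fits to fail diagnostics despite a correct clock. Estimating the root within the fit brings that down to a few percent, so the second step matters most.

First, plot distance against harvest date to explore temporal signal, without taking a good R² as confirmation of the root.

Second, multiply branch lengths by the number of aligned sites and run BactDating: `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. LSD or treedater with root search would also serve.

Third, use DiagnoDating to simulate substitutions on the fitted tree. Compare the mean, variance and maximum of branch lengths, and the fraction of length on internal branches, with your observations. Apply false discovery rate correction.

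Fourth, calculate residuals on posterior trees. For a branch carrying l substitutions, sample u uniformly from F(l−1) to F(l), with F its fitted Poisson cumulative distribution. Compare qnorm(u) with N(0,1) using Anderson-Darling, and take the median p-value over trees. A single LSD or treedater estimate gives residuals with too little spread, so first multiply its durations by the rate and run BactDating briefly with a continuous strict clock, holding clock and coalescent rates fixed.

Fifth, if either check gives p < 0.05, examine extreme branches and consider recombination, varying rates, population structure or weak signal. For any regression-rooted fit, refit jointly and compare roots before anything else.

Finally, compare the ancestor's date interval with the sowing date. Passing cannot guarantee that interval, and my rough failure rates reflect simple simulated populations, which your plot may not resemble.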